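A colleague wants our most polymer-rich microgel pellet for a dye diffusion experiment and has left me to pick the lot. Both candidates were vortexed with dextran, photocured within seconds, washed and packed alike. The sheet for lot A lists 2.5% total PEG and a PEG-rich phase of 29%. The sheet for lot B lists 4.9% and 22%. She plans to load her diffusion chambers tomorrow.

The 29% makes A tempting, but it describes settled phases. Vortexing apparently evens them out in part, and curing within seconds preserves that, so pellet content rises roughly linearly with total PEG. That points to B, though by less than twofold. The evidence for this is slim, so I will run both swollen pellets through thermogravimetry today, dividing the loss at about 350–425 °C by wet mass. She should interpret diffusion against those measured fractions, since using the endpoints could reverse her trend.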